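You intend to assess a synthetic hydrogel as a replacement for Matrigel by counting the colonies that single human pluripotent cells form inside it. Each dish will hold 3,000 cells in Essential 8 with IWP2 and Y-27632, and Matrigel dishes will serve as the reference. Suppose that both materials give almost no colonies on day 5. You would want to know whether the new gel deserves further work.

**Possible cause.** The shared medium may be failing both materials. In Matrigel, Y-27632 is not enough to keep sparsely embedded human formative pluripotent stem cell-like cells alive, whereas including albumin gives survival close to that with CloneR. Labs differ in their results, and a synthetic gel may behave differently, so test the remedy in each material.

**Action.**

1. Dissolve 100 mg human serum albumin in 10 mL complete Essential 8 and filter-sterilise it.
2. Add Y-27632 to 10 µM and IWP2 to 2 µM. Make a matching medium without albumin.
3. Seed three dishes of 3,000 cells for every combination of gel and medium, using the assigned medium for both resuspension and feeding.
4. Maintain the supplements for five days, then express colonies as a percentage of cells seeded.

**If the reference still fails.** Substitute 10% CloneR for albumin and Y-27632, and examine your dissociation, seeding density and Matrigel lot.

**Decision.** Keep the hydrogel under consideration, and judge it only in a medium that supports good colony formation in Matrigel.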